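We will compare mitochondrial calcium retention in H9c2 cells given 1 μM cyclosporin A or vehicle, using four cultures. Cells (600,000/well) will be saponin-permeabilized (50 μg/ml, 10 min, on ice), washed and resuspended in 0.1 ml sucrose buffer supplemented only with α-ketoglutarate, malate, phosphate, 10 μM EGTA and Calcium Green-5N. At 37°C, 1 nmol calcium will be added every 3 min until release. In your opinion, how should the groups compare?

The cyclosporin A group should retain more calcium, taking more pulses before release than the vehicle group. A rough expectation is one and a half to three times as much, although the size will depend on the cultures.

Cyclosporin A inhibits cyclophilin D, raising the matrix calcium load needed to open the permeability transition pore, and 1 μM is ample for this. It delays opening without abolishing it, so both groups should eventually release their calcium.

The sparse buffer is adequate. α-Ketoglutarate and malate support the membrane potential that drives uptake, and phosphate allows calcium to be stored in the matrix. Omitting ADP and magnesium makes the pore easier to open and lowers absolute capacity, but does so in both groups, and cyclosporin A still works without them. The EGTA amounts to only 1 nmol per well, so it absorbs about one pulse in each group. Brief, cold saponin treatment should leave the inner mitochondrial membrane intact. Compare the calcium retained per 600,000 cells, pairing drug and vehicle within each culture.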